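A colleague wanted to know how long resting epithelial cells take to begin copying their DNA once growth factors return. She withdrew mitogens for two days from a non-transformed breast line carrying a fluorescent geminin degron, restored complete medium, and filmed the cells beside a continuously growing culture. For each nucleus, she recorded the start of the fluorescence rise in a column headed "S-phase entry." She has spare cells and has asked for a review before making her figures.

The column records APC/C-Cdh1 inactivation. Its heading is reasonable for the growing culture, where that event roughly coincides with the start of replication. In the first cycle after starvation, however, EdU incorporation can take about another hour to become detectable. Her released cells are therefore probably being called early while her controls are not, so the error will survive any comparison between them. Slow fluorophore maturation might suggest that the reporter can only be late, but here it leads detectable synthesis.

She should measure an offset for each condition.

1. Fit F(t) = a + b·t + c·max(0, t − t0) around the start of each sustained rise to obtain the onset, t0. Keep this detector for all the data, since changing it changes the offset.
2. Film released and growing wells in parallel. When many cells are entering S phase, give a 10–15 minute EdU pulse, fix immediately, and match the stained nuclei to their traces.
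3. Group cells by time from onset to fixation, starting with 20–30 minute bins and aiming for more than 50 cells in each.
4. Plot median EdU per bin for each condition. The delay, d, is where the median rises above that of reporter-low G1 cells and stays there.
5. For released cells, report entry as t0 + d − release time.

She should confirm that d is close to zero in the growing wells and that replicates agree. She should also view individual EdU values on a log scale, because medians can conceal early starters. The result estimates when synthesis becomes detectable in the population, and very slow synthesis may be missed.

Until then, she can add one hour to the released cells as a stated assumption, or rename the column "APC/C-Cdh1 inactivation." That hour rests on limited evidence from MCF10A, so her own calibration should replace it.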